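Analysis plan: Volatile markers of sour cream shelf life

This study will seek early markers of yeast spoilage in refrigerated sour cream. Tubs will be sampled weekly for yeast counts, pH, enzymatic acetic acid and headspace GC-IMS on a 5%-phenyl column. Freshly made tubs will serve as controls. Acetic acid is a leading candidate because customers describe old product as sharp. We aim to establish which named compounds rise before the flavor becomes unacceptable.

We will accept an IMS peak as acetic acid only after showing that it responds to the acid in sour cream. Agreement with a standard is insufficient, because ethyl acetate from yeast and diacetyl from the starter can together pass for three acid peaks. The acid can also escape detection at roughly 700 mg/L, although this is no fixed limit. Support for these effects is thin and inconsistent across laboratories, so we will check locally.

Acetic acid, ethyl acetate, diacetyl and ethanol will first be mapped individually. The decisive samples will be low-yeast controls spiked to at least the highest assayed acid level, with pH matched to the aged tubs. If candidate peaks do not emerge or increase, acid results will come solely from the enzymatic assay. Only peaks agreeing with our own aroma standards will receive provisional new names, with overlaps declared.

If diacetyl and the acid overlap, we will scan drift temperatures from 60 to 140 °C, equipment permitting. Because heat raises noise, we will adopt the lowest that separates them, perhaps about 120 °C. A polar column is the fallback. Final conditions will be verified with standards and an ethanol-rich tub, with ethyl acetate examined separately.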